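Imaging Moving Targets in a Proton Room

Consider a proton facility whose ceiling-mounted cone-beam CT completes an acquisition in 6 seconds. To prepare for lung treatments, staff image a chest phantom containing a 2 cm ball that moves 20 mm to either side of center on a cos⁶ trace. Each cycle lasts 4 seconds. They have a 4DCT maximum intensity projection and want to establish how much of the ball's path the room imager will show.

The ball lingers at exhale and travels twice its diameter. However the imager is mounted, few projections catch inhale, so covering a whole breath does not ensure a whole outline. Predict about 1.2 × πd³/6 for diameter d, here 5 cc, or a third of the 4DCT envelope. The loss is sudden: a ball this size keeps its envelope through 10 mm amplitude but loses most of it from 15 mm. Because those boundaries rest on one scanner model, check them locally by stepping up the amplitude and comparing with 60-second acquisitions.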